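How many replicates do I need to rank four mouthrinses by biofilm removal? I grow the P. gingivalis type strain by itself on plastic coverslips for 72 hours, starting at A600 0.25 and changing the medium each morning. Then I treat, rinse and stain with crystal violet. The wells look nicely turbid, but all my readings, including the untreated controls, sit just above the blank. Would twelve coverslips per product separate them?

**Best answer:** Replicates cannot rank removal when the controls have almost nothing to remove. Lower your starting A600 to 0.01 first, using stock volume = 0.01 × final volume / stock A600. Dense P. gingivalis inocula can leave little attached biofilm, whereas this light one establishes even with daily medium changes. The evidence is informal and gives no firm cutoff, so check densities from 0.003 to 0.3 with three independent cultures. Once rinsed, untreated coverslips stain well above the blank, use their variability to plan your replicates.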